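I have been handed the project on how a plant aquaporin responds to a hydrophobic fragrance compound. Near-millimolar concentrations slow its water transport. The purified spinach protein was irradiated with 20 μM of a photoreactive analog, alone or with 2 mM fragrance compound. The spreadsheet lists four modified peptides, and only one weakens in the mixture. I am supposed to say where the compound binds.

Before crossing off three peptides, I should ask how much competition was possible. At equilibrium, the fraction of labeling left is (1 + P/Kp)/(1 + P/Kp + L/KL), with P and L the free probe and parent concentrations and Kp and KL their dissociation constants. Supposing Kp were 2 μM and KL 500 μM, a real site would keep 11/15 of its signal, nearly three quarters. Those three peptides are therefore still open questions.

I will run 3, 10, 30 and 100 μM probe and plot each peptide's labeled peak area over its labeled plus unlabeled area. I want an early plateau, since curve height also reflects local chemistry. Then I will replicate the competition with the least probe I can measure.

Protected sites that label early go first. Reproducible early sites without protection go second, advancing if a structure or simulation supports a cavity. Straight-line responders go last, and some will just be nonspecific.

I will dock both molecules, allowing 5–11 Å from each adduct, and assay pocket-lining mutants for water transport with and without the compound.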